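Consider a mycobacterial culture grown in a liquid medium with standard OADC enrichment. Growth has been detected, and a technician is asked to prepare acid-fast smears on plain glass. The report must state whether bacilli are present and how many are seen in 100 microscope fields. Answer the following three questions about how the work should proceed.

Question 1. Why is ordinary heat fixation inadequate here, and what corrects it?

Answer. Much of a heated broth smear detaches during staining, even though albumin is present. Counts come out low, and some positive cultures appear negative. Applying UV-C after the heat makes the albumin an effective adhesive. Both the protein and the light are required. The likely explanation is a denatured, cross-linked film that traps cells, although this has not been proved.

Question 2. How should the technician prepare the slides?

Answer. First verify the albumin content. OADC provides roughly 0.5%, so no adhesive or centrifugation is needed. Distribute a 30–50 µL drop thinly over a circle 1 cm in diameter, wait until it is completely dry, and heat it for 2 hours at 65°C.

Next, place it uncovered and smear upward in a UV-C crosslinker for 10 minutes at about 3.5 mW/cm², which delivers 2.1 J/cm². For other crosslinkers, seconds of exposure equal 1,000 times the dose in J/cm², divided by irradiance in mW/cm². Without a crosslinker, use the germicidal lamp in a closed biosafety cabinet for 4 hours or more. Finish with Ziehl-Neelsen or Kinyoun staining, remembering that fixed cells may be alive.

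Question 3. How can the technician tell whether the preparation is trustworthy?

Answer. Make triplicate smears from one culture for each of several exposures, and match each with a control under dark paper. A clear circle after staining suggests loss, while haze shows only that the film survived. Code the slides, count 100 fields at 1,000×, and select the briefest exposure giving many well-stained bacilli.

Include uninoculated medium, because background and debris increase and false-positive rates are unknown. Validate sparse samples and direct specimens separately, since dense cultures can hide weakened staining caused by UV. Whether the method outperforms coated slides, serum adhesives or chemical fixatives has not been established.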